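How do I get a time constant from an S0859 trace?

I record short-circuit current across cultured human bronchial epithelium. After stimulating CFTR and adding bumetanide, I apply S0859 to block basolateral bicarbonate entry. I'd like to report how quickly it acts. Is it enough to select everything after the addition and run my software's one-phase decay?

You would underestimate early inhibition and get a misleading time constant. S0859 first nudges current up, even with CFTR blocked. CaCCinh-A01 inhibits this blip, hinting at calcium-activated chloride channels, though evidence is limited.

Run a matched CFTRinh-172 control, see when the blip finishes, and start your selection there. You can also suppress it with apical CaCCinh-A01, after checking that it really vanishes and CFTR current is unaffected. Or subtract the control's change from baseline, but only if that change returns to zero. Otherwise you would remove real, CFTR-independent inhibition too.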